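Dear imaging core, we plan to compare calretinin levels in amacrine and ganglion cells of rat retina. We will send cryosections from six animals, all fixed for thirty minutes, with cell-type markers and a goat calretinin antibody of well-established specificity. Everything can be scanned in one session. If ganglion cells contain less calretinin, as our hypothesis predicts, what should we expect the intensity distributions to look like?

Dear colleagues, predicting that requires us to assume that one reagent converts protein into signal equally well in two different kinds of cell. Where it doesn't, a whole population shifts along the intensity axis, however uniform the processing, and the populations can even trade places.

With equal detection, your hypothesis predicts a lower distribution for ganglion cells. But poorer detection in those cells could give the same picture with no difference in protein, and better detection could conceal a real deficit. We raise this because large ganglion cells in mouse retina can be faint with one parvalbumin antibody and intense with another, even though both label the correct population. That is unexplained, and we don't know whether it extends to calretinin.

A specific antibody can thus give the wrong order, and we would want an independent one to confirm yours. Please include a calretinin antibody from another host, ideally recognizing a different region, and spare sections for titration, single-antibody controls and reversed fluorophores. We will outline cells from your markers and calculate the difference between types with each antibody, treating animals as replicates.

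If your hypothesis holds and both report faithfully, each should put ganglion cells lower, by amounts that differ little compared with the deficit itself. If they conflict, we would have no grounds to prefer the brighter one, and would suggest mass spectrometry of sorted cells before you describe either pattern as expression.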